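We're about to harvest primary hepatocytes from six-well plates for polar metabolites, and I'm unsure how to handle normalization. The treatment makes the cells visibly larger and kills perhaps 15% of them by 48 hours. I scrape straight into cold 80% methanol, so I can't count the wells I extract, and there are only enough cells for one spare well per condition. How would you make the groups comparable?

I'd normalize each well to the protein in its own methanol pellet. That measures the material you actually extracted, and protein follows cell mass, so it allows for both the cell loss and much of the enlargement.

- Rinse quickly once or twice with warm saline before quenching, to remove medium and detached dead cells. Keep the timing identical across wells.
- Scrape into a fixed volume, typically 1 mL, and transfer all the debris. Spin at about 16,000 g for 10 minutes at 4 °C and take off the supernatant.
- Briefly air-dry the pellet and dissolve it in 200 to 500 µL of 0.1 to 0.2 M NaOH at 60 to 95 °C until clear. Overdried pellets dissolve poorly.
- Run a BCA assay on a dilution, with standards in the same NaOH. If the wells are collagen coated, extract a cell-free coated well as a blank.

If protein differs much between groups, dry the extracts and reconstitute in proportion to it, because dividing afterwards won't correct ion suppression.

DNA is the better denominator if your question is amount per cell, provided the treatment doesn't change ploidy. It is also worth measuring if the enlargement reflects fat, glycogen or water, since protein won't then track volume. You can assay it with Hoechst or PicoGreen, but try the recovery on a practice pellet first and split the suspension before spinning if you want both measurements.

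Use the spare well for a live/dead stain and cell size, as one well is too noisy to serve as the denominator. Also photograph a few fixed positions in every well just before harvest, which gives you approximate counts at no cost in cells.

Finally, compare the results with median or probabilistic quotient normalization, which is also your fallback if the pellet assay fails. Changes that survive both are solid, whereas a similar shift in nearly every metabolite usually reflects the denominator.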